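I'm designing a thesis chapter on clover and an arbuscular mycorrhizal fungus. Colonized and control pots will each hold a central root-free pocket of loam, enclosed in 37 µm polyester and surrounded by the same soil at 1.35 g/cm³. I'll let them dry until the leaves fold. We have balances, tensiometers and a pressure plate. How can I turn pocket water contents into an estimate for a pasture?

Start with what changes between pot and pasture, which is that the enclosure disappears. A comparison made across an enclosure includes any resistance that it adds, and if only one group suffers that resistance, the other appears to have a special ability.

Control clover can reach pocket water only after it has seeped through the polyester, while colonized clover has hyphae running through. Simple subtraction may therefore promise the pasture too much.

As loam dries, it can lose much of its hydraulic contact with mesh, probably by shrinking away. A fungus that dries the pocket may be restoring only the flow that pasture soil already has. Your pressure plate will supply a retention curve, but that alone can miss the barrier, so you also need a flow measurement.

Prepare replicate 5 cm fungus-free cores at 1.35 g/cm³, half with polyester at mid-height. Saturate them, install tensiometers 1.25 cm above and below that level, and weigh twice daily as the tops dry. At harvest, convert the moisture around each pocket to a potential and treat it as an upper reading. Look up the lower readings for both kinds of core and convert them to water contents, marking any extrapolation. Once controls agree with the polyester prediction, ask whether colonized pockets are drier than the undivided prediction by more than replicate uncertainty. Only that excess suggests an added benefit.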